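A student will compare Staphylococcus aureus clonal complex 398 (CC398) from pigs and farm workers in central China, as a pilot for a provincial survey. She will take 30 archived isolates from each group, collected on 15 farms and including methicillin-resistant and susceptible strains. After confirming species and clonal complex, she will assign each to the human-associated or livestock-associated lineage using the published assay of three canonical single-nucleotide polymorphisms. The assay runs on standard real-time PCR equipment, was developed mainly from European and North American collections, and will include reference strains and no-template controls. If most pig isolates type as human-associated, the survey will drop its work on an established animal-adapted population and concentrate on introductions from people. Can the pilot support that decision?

Thirty pig isolates from 15 farms may amount to only 15 to 20 independent observations. That gives an uncertainty of about 20 to 25 percentage points near an even split, but would still reveal a large majority. Including susceptible strains avoids selecting on methicillin resistance, and the identity checks and controls cover technical miscalls. I can assume the three SNPs will be read correctly.

What does a correct "human-associated" call mean, though? The SNPs mark branches of a tree, and are not themselves a test of host adaptation. The recognised livestock lineage is one branch that arose within an ancestrally human-associated CC398 population. The assay therefore tells me whether an isolate belongs to that branch. Host labels follow only where the population resembles the mainly European and North American collections behind it.

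If CC398 had moved into Chinese pigs separately and circulated there for decades, I would expect it to retain the human-type bases, since adapting to pigs gives it no reason to acquire another branch's markers. Most pig isolates would type as human-associated. Repeated recent introductions from people would give the same result. I don't know that a separate pig lineage exists there, but it is plausible in such a large pig population, and it is exactly what the survey would stop looking for.

Do the worker isolates help? Matching types would fit transmission in either direction. Reference strains only confirm the chemistry, and more isolates would repeat the ambiguity.

Genomes could separate the explanations. An established population should form pig-dominated clades spanning farms, with accumulated diversity and perhaps loss of the human immune-evasion prophage. Repeated introductions should scatter pig isolates among human lineages. Sixty small genomes is a modest cost beside a misdirected provincial survey.

The SNP pilot alone cannot support the decision. I would have her sequence the 60 isolates and analyse them alongside public Chinese and international CC398 genomes, keeping the animal-adapted work in the survey until that tree is in hand.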